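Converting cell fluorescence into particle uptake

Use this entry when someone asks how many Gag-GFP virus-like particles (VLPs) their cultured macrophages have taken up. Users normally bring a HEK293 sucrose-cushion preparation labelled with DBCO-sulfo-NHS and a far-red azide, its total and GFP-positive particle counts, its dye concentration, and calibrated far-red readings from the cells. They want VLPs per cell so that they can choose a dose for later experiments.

1. Postpone the conversion, because co-purified extracellular vesicles can carry nearly all the dye despite sharing the VLPs' origin.
2. Calculate f = 1 − VLPs/total and M, the dyes per particle above a no-DBCO control, to describe the mixture.
3. Label mock-transfection vesicles with matched culture history, vesicle concentration and chemistry. Their dyes per particle, E, estimate the vesicle contribution.
4. Calculate dyes per VLP as (M − fE)/(1 − f), and check by two-colour imaging, since mock vesicles may differ.
5. If vesicles explain the dye, do not convert, because far-red uptake would mainly report vesicles.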